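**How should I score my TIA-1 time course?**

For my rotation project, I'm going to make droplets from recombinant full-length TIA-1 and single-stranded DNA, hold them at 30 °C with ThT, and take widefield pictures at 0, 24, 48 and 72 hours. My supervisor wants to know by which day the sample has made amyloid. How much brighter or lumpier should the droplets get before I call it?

**Best answer**

Don't set any such threshold. In that mixture, amyloid develops without the droplets looking brighter or losing their shape. Counting glowing droplets won't help either, as they already glow at time zero.

Put the reaction in a plate reader straight after mixing and log ThT from the entire sample, alongside DNA plus dye alone. Given a clear rise above that control and a plateau, your number is the time to half-maximum, measured across independent preps. Then check starting and final samples by negative-stain electron microscopy. If fibrils have appeared, call it amyloid and quote that half-time.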